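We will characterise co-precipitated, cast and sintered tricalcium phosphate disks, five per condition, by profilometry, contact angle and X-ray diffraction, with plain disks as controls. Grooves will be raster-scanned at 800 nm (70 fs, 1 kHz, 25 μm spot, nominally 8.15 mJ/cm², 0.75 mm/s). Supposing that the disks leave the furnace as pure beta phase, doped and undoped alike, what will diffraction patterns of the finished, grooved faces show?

Let's ask whether the laser can heat enough material to change the pattern. Beta tricalcium phosphate converts to alpha above roughly 1,125 °C, and melt that cools quickly can leave alpha or amorphous material.

First we need the dose. A 25 μm spot covers about 5 × 10⁻⁶ cm², so 8.15 mJ/cm² means 40 nJ per pulse, or 40 μW. The spot advances 0.75 μm between pulses, giving about 33 hits per location. Femtosecond ablation of a wide-gap ceramic needs roughly 1 J/cm², about a hundred times our nominal figure, and 33 pulses won't lower the threshold that far. If grooves form, the true focal fluence must be higher, perhaps because the figure describes the unfocused beam or should read J/cm².

So let's test the harsher case, 8.15 J/cm² and 40 mW. With a thermal diffusivity of roughly 0.5 mm²/s, heat spreads about 45 μm in the millisecond between pulses, further than the spot's width. Much of the energy also leaves with the ejected material. We would expect accumulated warming of tens to a few hundred degrees, well short of the transition. Each pulse may leave a melted or disordered skin, but probably only a few tenths of a micrometre thick.

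Against that, copper K-alpha X-rays sample roughly 10 μm or more at the usual angles, including untouched ridges. The altered skin would contribute around a percent or a few percent, at or below routine detection, especially if amorphous.

We should therefore see beta tricalcium phosphate on the grooved faces, doped and undoped alike, essentially matching the corresponding plain disks. Roughness may slightly weaken or broaden peaks, and dopant-related shifts should already be present in the controls, but we don't expect appreciable alpha phase or hydroxyapatite. We should confirm the focal fluence and profile one trial line first, because a literal 8.15 mJ/cm² would give the same beta pattern with no grooves.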